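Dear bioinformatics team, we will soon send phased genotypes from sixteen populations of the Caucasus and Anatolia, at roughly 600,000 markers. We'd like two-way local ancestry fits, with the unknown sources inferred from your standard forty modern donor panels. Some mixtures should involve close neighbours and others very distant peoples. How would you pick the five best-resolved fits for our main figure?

Thanks for the outline. The choice turns on the fact that both ancestries will be described in borrowed material. If two originals borrow from the same places in similar amounts, their descriptions converge, however unlike the originals were. Our panels supply that material, so choosing your most distant peoples could put blurred tracts in the figure.

This is probably why Fst between inferred sources can barely track expected accuracy in real data, while Rst, a measure of panel contrast, tracks it modestly. We'll assign segments to their likeliest ancestry, drop fits with almost no minor source, and estimate each source's Weir–Cockerham Fst to every panel using site-specific counts. Rst is then the average, over panels, of the squared gap between the two values divided by their mean. We'll report all three statistics, and favour five fits where high expected accuracy is backed by high Rst.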